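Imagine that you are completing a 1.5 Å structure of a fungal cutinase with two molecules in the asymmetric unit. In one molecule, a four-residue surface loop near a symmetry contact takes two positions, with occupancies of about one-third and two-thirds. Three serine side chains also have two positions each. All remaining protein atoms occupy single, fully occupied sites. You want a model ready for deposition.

1. Most people would first add alternative conformations in the existing cell. Is that appropriate?

Yes. Build two versions of the loop and of each affected serine, with occupancies summing to one. Start the loop at 0.33 and 0.67, refine, and inspect the difference map.

2. When would a one-third occupancy justify building in a tripled cell?

It would when an entire molecule at that occupancy overlaps its symmetry mate, with data near 1.6 Å and an ordered copy available. The whole chain then lies in weak, superimposed density. A temporary tripled cell puts the alternatives at separate sites, and REFMAC5 resolves their densities by filling unmeasured reflections from the model, though this supplies no further experimental evidence.

3. Which fact settles the present case?

Only four loop residues and three side chains have alternatives. Both molecules are otherwise fully present at single sites, so each alternative is anchored to a clear chain. Stay in the measured cell, check the geometry and contacts of each conformer along with R-free, and deposit the model with ordinary alternative conformations.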